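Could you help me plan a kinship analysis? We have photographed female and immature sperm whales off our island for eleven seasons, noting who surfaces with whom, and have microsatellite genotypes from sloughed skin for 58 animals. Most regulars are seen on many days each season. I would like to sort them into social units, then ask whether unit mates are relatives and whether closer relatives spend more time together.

Most people would link whales identified within two hours of each other in at least two years, check for lone bridging links, and stop. Treat that list as provisional. Links only accumulate, so merging units, or matrilines often apart, can become joined many times over. Pooling them can dilute within-unit relatedness and strengthen the apparent preference for kin.

Before opening the genotypes, examine each unit season by season. Calculate the half-weight index, 2x/(a+b), where x counts days in the same cluster and a and b count each whale's days identified. Divide each network by eigenvector-based modularity, taking values above about 0.3 as suggestive. Then tabulate the subsets' days together and apart. A sustained climb to near-constant company calls for two units and a recorded merger date. Mere fluctuation calls for one unit with labelled modules.

Now test relatedness against membership and within-unit association by permutation, omitting mothers paired with their dependent calves from the latter. Run both tests pooled and split, since no validated threshold distinguishes merger from fluctuation.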